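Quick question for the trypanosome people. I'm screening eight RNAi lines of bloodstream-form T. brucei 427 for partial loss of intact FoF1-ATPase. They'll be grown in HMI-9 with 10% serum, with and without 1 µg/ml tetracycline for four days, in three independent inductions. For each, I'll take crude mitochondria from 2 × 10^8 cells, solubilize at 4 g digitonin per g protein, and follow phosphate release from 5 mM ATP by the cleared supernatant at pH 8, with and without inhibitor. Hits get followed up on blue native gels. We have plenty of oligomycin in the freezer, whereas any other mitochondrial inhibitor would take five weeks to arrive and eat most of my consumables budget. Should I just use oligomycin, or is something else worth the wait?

Your assay sees phosphate from any source, so the question is whether the part that oligomycin removes tracks the intact enzyme. A crude bloodstream-form preparation will contain other ATPases and phosphatases, and 5 mM ATP brings some free phosphate of its own. Those appear in both tubes and subtract out. They add noise, but a different inhibitor would face the same background.

Could something else be inhibited and pass for FoF1? Oligomycin can affect some other membrane ATPases at high concentrations, but that argues for a modest dose, and pH 8 suits the mitochondrial enzyme. Could the real signal be hidden instead? Oligomycin binds in Fo and stops hydrolysis only while F1 remains coupled to it, so a detergent that separated the two would make healthy enzyme look resistant. Digitonin at 4 g per g is a mild condition of the kind used to keep the complex whole for native gels, so I see no reason to expect that. Solubilization also removes membrane potential and ATP transport as limits on the rate. Naturally resistant enzyme is mainly a concern in dyskinetoplastic cells, and you are starting from ordinary 427.

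That leaves free F1, which can accumulate when an Fo or stalk subunit is depleted. It still hydrolyses ATP but ignores oligomycin. If you wanted total F1 activity, that would be a blind spot, but you want loss of intact complex, so it is exactly the distinction you need. An F1 inhibitor such as azide would count free and assembled heads together and could make a real assembly defect look normal. Whether a knockdown destroys the complex or merely detaches F1, the oligomycin-sensitive rate should fall, and your blue native gels can then tell those outcomes apart.

Use the oligomycin, and compare the absolute oligomycin-sensitive rate per milligram of protein between induced and uninduced cultures. I'm confident that nothing else is worth the wait. Since you are looking for partial losses, first titrate the freezer stock on one uninduced extract, against matched solvent, and take the lowest dose on the inhibition plateau.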